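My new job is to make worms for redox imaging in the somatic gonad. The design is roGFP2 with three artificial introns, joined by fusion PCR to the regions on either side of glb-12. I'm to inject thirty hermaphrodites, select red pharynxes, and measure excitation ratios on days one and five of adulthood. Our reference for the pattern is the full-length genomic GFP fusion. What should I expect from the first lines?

Laying the two maps side by side, I see that the reference has everything from start codon to stop, and mine has none of it. I'd be assuming that this stretch only encodes protein. But noncoding DNA within a gene can help choose the cells that express it, and sequencing my construct would never flag something omitted by design.

For glb-12 the dependence is known: without native introns, the flanks don't drive somatic gonad expression. Intronic enhancers are the probable explanation, though that isn't established. My artificial introns offer only a general boost. So I should expect good marker transmission and nothing measurable where I need it. Worse, I could calculate ratios from autofluorescence and mistake its change with age for oxidation.

I needn't rebuild anything. I'll order primers for three short genomic products, covering intron 1, introns 2–3 and intron 4, then purify them and add each at 4 ng/µL, within the working range of 2–6. The sensor goes in at 50 ng/µL and the marker at 2.5. I'll inspect ten or more animals from several lines against the reference and some no-fragment lines, and calculate ratios only where the somatic gonad plainly expresses the sensor.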